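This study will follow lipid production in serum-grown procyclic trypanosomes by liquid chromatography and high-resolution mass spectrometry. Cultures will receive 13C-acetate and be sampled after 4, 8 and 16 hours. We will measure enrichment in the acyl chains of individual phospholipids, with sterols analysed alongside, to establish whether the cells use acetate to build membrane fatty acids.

A flat time course will not count as absent synthesis. In procyclic T. brucei EATRO1125.T7T grown in SDM79 with 10% serum, carbon-13 GC-MS detects acetate label only in sterols, although 14C-acetate enters fatty acids about equally well. Our instrument differs, so we will check whether it shares that limitation.

Before labelling, we will estimate enrichment by dividing the likely amount of incorporated tracer carbon by the total carbon in the fatty acid pool. We will compare this with the scatter among unlabelled cultures and examine individual isotopologues as well as averages.

Parallel cultures, including reference cells, will receive [1-14C]acetate. Fatty acid methyl esters and sterols will be prepared from separate halves of each extract and resolved by thin-layer chromatography. Band dpm will be divided by dpm per nmol of medium acetate, corrected for splitting and loading, and normalised to time and cell number.

Acetate incorporation will be judged from those radioactive bands. Any acyl chain without clear carbon-13 enrichment will be reported as below detection, with an upper bound.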